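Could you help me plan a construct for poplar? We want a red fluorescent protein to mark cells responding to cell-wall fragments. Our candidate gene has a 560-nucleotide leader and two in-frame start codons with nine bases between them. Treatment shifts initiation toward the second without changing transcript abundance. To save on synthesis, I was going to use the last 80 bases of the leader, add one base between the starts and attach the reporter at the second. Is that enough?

Keeping the native junction and shifting the frame is the natural first design, but it tends to glow at rest. It diverts ribosomes that initiate at the first start and does nothing about those that scan past. The main remedy is to combine a stronger first start with a longer gap, because either alone can leave background.

1. Use all 560 nucleotides of the leader. A short end fragment may not switch.
2. Put a strong, adenine-rich consensus context, with a purine at −3, immediately before the first start. Treatment can still drive bypass of a strengthened start.
3. Add 15 nucleotides between the starts, for example five histidine codons. You can begin without the gene's downstream coding region.
4. Add your extra base. The gap becomes 9 + 15 + 1 = 25, which is not divisible by three, so the first start is now a decoy.
5. Inspect the junction for unintended starts. Make sure the decoy frame has no stop before the reporter begins, since that could allow reinitiation.
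6. Test this beside frameshift-only, context-only and spacer-only versions, with in-frame counterparts as positive controls. Give each both mock and elicitor treatment.
7. Confirm that protein rises while mRNA does not. Check background by immunoblot or luciferase too, as microscopy can miss a little protein. Judge tightness in stable lines, because agroinfiltration may itself trigger immunity.
8. If leak persists or induction is poor, vary the spacer in steps of three and adjust context strength.

Treat 15 nucleotides as a first guess. The recipe rests on one leader with an unknown mechanism, and the effects of spacer length, composition and frame have not been separated. It may not transfer if your gene relies on upstream open reading frames or a downstream hairpin, so preserve those if you have evidence that they matter.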